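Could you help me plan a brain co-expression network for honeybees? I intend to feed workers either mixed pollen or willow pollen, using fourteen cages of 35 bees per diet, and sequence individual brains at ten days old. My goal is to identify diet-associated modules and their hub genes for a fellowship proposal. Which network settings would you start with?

Settle which brains go in before tuning the network. Caged workers of one age become nurse-like or forager-like by day 8, even in the dark, and about ten times as many brain genes differ between those states as between microbiota treatments. Genes that follow state can form a convincing module, which could look dietary if one diet happens to include more forager-like bees.

Sample randomly from all 28 cages, with spares. Record weights and blind hypopharyngeal gland scores, and bank each brain with its carcass at −80°C.

Next, steep each gutted thorax and abdomen in hexane for ten minutes, bring the extract down to about 100 µL, and measure its hydrocarbons by GC–MS. Include source-hive nurses and returning pollen foragers, and apply Ward's clustering to Euclidean distances between relative peak areas.

If your bees sort with both references, try a small set of brains balanced for state across diets. Keep it modest, because the payoff isn't established and balancing would remove whatever diet does by shifting state. Then check every module against state as well as diet before naming its hubs.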